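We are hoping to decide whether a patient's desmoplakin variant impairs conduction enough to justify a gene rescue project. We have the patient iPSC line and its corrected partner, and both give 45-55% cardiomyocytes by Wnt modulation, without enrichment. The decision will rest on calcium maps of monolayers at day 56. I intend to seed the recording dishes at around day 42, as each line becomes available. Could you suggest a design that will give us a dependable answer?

Replate both lines on day 15 of differentiation and keep them in their recording dishes until day 56. Any day from 12 to 18 is suitable once beating is coordinated, provided both genotypes share it. Unpurified cardiomyocytes lifted after about day 20 often rebuild poorly connected clusters, with slow spread, missed beats and wave breaks. Seeding on day 42 could therefore mimic your expected phenotype, or conceal it by disrupting the corrected sheets too.

1. For the transfer, apply TrypLE at 37°C for about 5 minutes and handle the cells gently. Use Matrigel-coated dishes and RPMI/B27 supplemented with 10 µM Y-27632.
2. Reserve undissociated wells of each genotype for day 56.
3. Do not lift the sheets again. Conduction returns over about a week, and your 41 days easily satisfy the 10-day minimum.
4. Map at both 60 and 100 bpm, as the faster rate can expose hidden defects. Corrected sheets must follow 1:1 with continuous wavefronts before you interpret failures in the patient line. Normal staining or action potentials cannot substitute for this.
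5. From each 100 bpm recording, select two regions of equal size, 10 mm or more apart along the wave's route. Correlate their calcium traces after aligning the first peaks. Values below 0.8 suggest disorder, but noise also reduces them, so set your threshold using controls.
6. Inspect per-pixel amplitude maps for a branching network rather than detached islands.
7. Compare velocity and maximum capture rate between genotypes and against their reserved wells. A patient deficit present in both preparations strengthens the case for rescue. One seen only after replating may reflect recovery from dissociation.

This timing guidance comes from a single laboratory and has no established mechanism. Before committing to the project, transfer each line on days 14, 18 and 24 and map at a common age to confirm that your chosen window suits both.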